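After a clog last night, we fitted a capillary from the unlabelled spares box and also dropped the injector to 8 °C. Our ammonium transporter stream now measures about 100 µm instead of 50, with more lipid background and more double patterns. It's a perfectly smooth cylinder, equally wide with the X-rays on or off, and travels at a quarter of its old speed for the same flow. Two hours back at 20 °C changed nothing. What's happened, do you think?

The spare capillary almost certainly has a 100 µm bore rather than 50 µm. Doubling the diameter quadruples the cross section, so the same flow travels at exactly the quarter speed you see. The beam also crosses twice as much material, which explains the extra lipid background and double patterns. A temperature effect should have eased back at 20 °C, and a beam effect would disappear with the shutter closed.

I'd do the following:

1. Confirm the bore by viewing the capillary end on under a microscope beside a known 50 µm one, as their outer diameters can be identical. Your log should also show a much lower pressure than before at 20 °C and the same flow.
2. Fit a verified 50 µm capillary and test it with blank mesophase at 20 °C. Reset the sheath gas and realign, and the old width and speed should return.
3. Deal with the original clog before reloading. Check the sample for lint, clumps and crystals approaching half the bore, and clean the reservoir and fittings. If large crystals are responsible, 75 µm is a good compromise.
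4. If you still want 8 °C, change that separately. Plain monoolein can crystallise there, so watch for sharp rings around 4 to 4.6 Å, and consider blending in 7.9 MAG for cold running.

If there is no smaller capillary, you can keep collecting with this one. Diluting about one to one with blank mesophase made with the same precipitant will reduce the doubles, although the background will remain. Check that the slower stream still clears the damaged region between pulses, typically a few tens of micrometres. If it doesn't, raise the flow or lower the repetition rate, bearing in mind that restoring the old speed takes four times the sample.

Keep last night's data, since CrystFEL's multiple lattice indexing should recover many of the doubles, but process the 8 °C runs separately. It's also worth measuring and labelling the other spares before the next night shift.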